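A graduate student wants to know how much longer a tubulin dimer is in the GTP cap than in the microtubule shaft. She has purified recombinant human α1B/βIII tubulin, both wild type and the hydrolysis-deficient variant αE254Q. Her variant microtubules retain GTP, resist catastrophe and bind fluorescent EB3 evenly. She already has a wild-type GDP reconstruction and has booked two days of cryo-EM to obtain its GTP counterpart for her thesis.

**1. Her key step is to blend about 20% αE254Q with 80% αE254N. Why not use Q alone?**

Her checks do not establish fidelity. Pure Q grows and nucleates too fast, curves and often has 12 protofilaments. It would probably give her only half the cap's expansion. Pure N grows slowly and binds EB3 in patches. The likely explanation is that the lattice amplifies a small perturbation repeated in every dimer, and mixing interrupts the repetition.

**2. How should she choose and verify her ratio?**

She should start with 2 µM Q, 8 µM N and 1 mM GTP, growing from seeds with about 40 nM fluorescent EB3. Holding total tubulin fixed, she samples 5–30% Q densely, alongside both pure mutants and her wild type. She fits plus-end speed against Q fraction with a saturating exponential and picks the fraction giving wild-type speed and straight, evenly decorated microtubules. Above 30%, curved growth returns.

Next she varies concentration C and fits v = (8 nm/13)(kon·C − koff), expecting kon near 4 per µM per second at 30 °C. She then compares untuned properties with wild type. These are persistence length, a predominance of 13 protofilaments without glycerol, and nucleation, scored as the slope of inverse time to 10% of maximum turbidity against concentration. Mass spectrometry of pelleted microtubules against known mixtures confirms the incorporated ratio.

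**3. What should she image and report?**

She should reconstruct undecorated, 13-protofilament mixed microtubules without imposed symmetry, since EB3 changes the geometry and hides the difference from pure Q. She can expect roughly 2% expansion, or about 1.7 Å, with essentially GDP-like twist. She must attribute this to a mimic, because the native cap lacks a high-resolution structure and the blend binds EB3 about threefold more tightly than native ends. Other isotypes, species or buffers need a new titration.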